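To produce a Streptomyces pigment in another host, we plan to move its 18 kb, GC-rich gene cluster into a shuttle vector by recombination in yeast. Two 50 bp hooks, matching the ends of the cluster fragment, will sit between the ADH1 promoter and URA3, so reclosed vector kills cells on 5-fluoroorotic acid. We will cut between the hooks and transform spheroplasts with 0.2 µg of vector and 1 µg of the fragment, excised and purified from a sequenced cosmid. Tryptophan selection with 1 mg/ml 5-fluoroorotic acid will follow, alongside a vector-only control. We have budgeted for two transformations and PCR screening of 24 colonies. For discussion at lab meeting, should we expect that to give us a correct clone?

The supply of DNA is generous. At 650 daltons per base pair, 1 µg of an 18 kb fragment is about 85 fmol, while 0.2 µg of a vector of around 10 kb is about 30 fmol. That gives roughly three inserts per vector, all carrying the right ends. Spheroplast capture can work even when the target is one part in several hundred of a bacterial genome, so purified fragment should plausibly yield tens to thousands of colonies.

Empty vector is the main competitor. Uncut or cleanly reclosed molecules express URA3 and die on 5-fluoroorotic acid at the standard 1 mg/ml. This depends on the promoter tolerating the hooks, but their combined 100 bp falls within the roughly 130 bp that this arrangement accepts. Some vectors will escape through end joining that damages URA3. However, yeast strongly favours homologous repair when matching ends are abundant, and the vector-only plate will show the size of that background.

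High GC content could hinder recombination or maintenance, but 50 bp is sufficient homology in yeast, and matches at the fragment ends are especially favourable. GC-rich DNA offers few yeast replication origins, which becomes troublesome for inserts approaching 100 kb. A circle of about 30 kb is comfortably copied from the shuttle vector's own origin. Internal repeats could cause deletions, although nothing described suggests them, and the fragment has undergone no PCR that would introduce point mutations.

The remaining question is whether 24 colonies are enough. If only one in five were correct, the chance of missing them all would be 0.8 to the power of 24, or about 0.5%. Even at one in ten, the screen would succeed 92% of the time, and purified insert should do considerably better than either figure. The second transformation gives some cover against a poor first attempt.

Yes, a correct clone is very likely within this budget, probably with several to choose from. The cloning should go ahead as planned.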